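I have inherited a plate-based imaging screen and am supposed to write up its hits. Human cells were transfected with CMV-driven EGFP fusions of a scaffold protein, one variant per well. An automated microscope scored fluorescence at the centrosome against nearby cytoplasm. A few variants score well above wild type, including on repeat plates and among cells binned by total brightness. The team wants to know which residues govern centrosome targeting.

What do all these wells have in common? They overproduce a protein joined to EGFP, a weak dimer. A variant that reaches a high enough density around the centrosome might be retained through the fluorophore, while wild type never reaches that density. Repeat plates would reproduce this faithfully. Brightness bins would miss it because they describe the whole cell.

So I need one more plate before I name any residues. It will carry the hits and wild type in both EGFP and mScarlet, which is monomeric and unrelated, with identical promoters, linkers and fusion sites. I also need a functional check on the mScarlet wild type.

At comparable expression, the software can calculate (centrosome mean − background)/(cytoplasm mean − background). I will keep hits that beat their own wild-type control under both fluorophores by more than the spread between transfections. The rest get flagged as likely tag effects and omitted from the targeting map, pending staining of FLAG versions in case the red fusion is the misleading one. There is too little evidence to predict how many will drop out.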